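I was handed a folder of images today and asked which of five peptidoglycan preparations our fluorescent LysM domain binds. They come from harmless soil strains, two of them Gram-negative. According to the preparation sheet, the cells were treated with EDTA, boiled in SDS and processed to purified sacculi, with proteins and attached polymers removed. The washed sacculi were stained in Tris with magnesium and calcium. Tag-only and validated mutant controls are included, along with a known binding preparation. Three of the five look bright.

The usual approach is to score bright as binding and dark as nonbinding, and its weakness is that EDTA can strip a ligand from whole cells before anyone looks. If I were being asked about native surfaces, I would need untreated cells of every strain, even the unlikely ones, because the target could be in lipopolysaccharide or an S-layer.

But my material is purified peptidoglycan, and that polymer is the whole question. EDTA does not remove it, and no outer layer is supposed to be present. The chelator was also washed out and cations were supplied for staining. I see no reason to request untreated cultures, so I will score these normally.

First I will check that the known binding preparation lit up. Then I will confirm that the dark fields actually contain sacculi and compare each sample with its two controls at equal exposure. Anything clearly above both goes down as binding, and the rest as no detectable binding. I will head the table "Binding to purified peptidoglycan" and send it back.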